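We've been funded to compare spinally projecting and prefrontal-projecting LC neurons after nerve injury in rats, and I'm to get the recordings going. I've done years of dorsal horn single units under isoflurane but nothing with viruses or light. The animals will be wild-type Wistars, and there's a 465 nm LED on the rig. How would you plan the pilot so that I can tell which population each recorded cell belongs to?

I'd label one projection per rat with a retrograde opsin vector, then identify its cells by their response to light in LC. CAV2-PRS-ChR2-mCherry suits wild-type rats because the PRS promoter targets noradrenergic neurons. Ask Tony Pickering's Bristol group about supply and dose while arranging biosafety approval.

Start with about four uninjured rats per target. For the cord, inject roughly 400 nl at two sites per side in the L4 to L5 dorsal horn. For prefrontal cortex, put similar volumes at two or three depths around AP +3.0, ML 0.7 mm. Wait three to four weeks, and check that mCherry is confined to DBH-positive cells in one rat per group before recording the rest.

Your LED is the right colour, but measure its output. You want up to about 20 mW from a 200 µm fibre ending 200 to 500 µm above the recording sites. If it falls well short, use a 473 nm laser.

With the head 15 degrees nose down, start about 3.7 mm behind lambda and 1.2 mm lateral, expecting LC 5.5 to 6.5 mm deep. Look for slow, broad spikes with a burst and pause to contralateral paw pinch. Jaw responses mean you're too lateral, and spinal projectors tend to lie ventrally. Keep isoflurane steady, since depth affects firing.

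Search with half-second flashes, record five minutes of baseline, then give ten to twenty 1 s pulses, 15 to 20 s apart. Accept units with matching waveforms and a consistent rise over the preceding second. Measure latency with twenty pulses each of 5, 20, 100 and 200 ms, 3 to 5 s apart, but don't require tight locking. Retrograde labelling gives small photocurrents, so that could cost you a third or more of your responsive cells. Slow responses are probably direct, because LC cells appear to inhibit rather than excite unlabelled neighbours. That may not hold everywhere, so collision-test a few slow responders during the pilot.

Expect a few tagged cells per rat at best, and treat untagged cells as unidentified, since labelling is incomplete. Use that yield to size the injury and sham groups by animal.

If you need both populations in one rat, or labelling disappoints, use antidromic electrical stimulation from both targets with collision testing, allowing for latencies from tens of milliseconds to over 100 ms.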